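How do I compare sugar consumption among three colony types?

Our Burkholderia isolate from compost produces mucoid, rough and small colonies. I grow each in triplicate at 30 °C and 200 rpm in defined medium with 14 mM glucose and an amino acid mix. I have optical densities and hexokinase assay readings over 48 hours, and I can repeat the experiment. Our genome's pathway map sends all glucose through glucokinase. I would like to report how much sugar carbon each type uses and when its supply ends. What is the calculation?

You need gluconate measurements before you can calculate either. These bacteria can oxidize glucose to gluconate, leave it in the medium and return to it when glucose is scarce. Your assay registers a loss although all six carbons remain. This can occur with no glucose dehydrogenase in the annotation, so the pathway map offers no assurance.

1. Keep some uninoculated medium and take cell-free supernatants from early growth through stationary phase. Sample most often around glucose depletion. Each colony type may peak at a different time, and the gluconate may be gone from a final sample.

2. Determine glucose and gluconate in every sample, by separate enzyme assays or proton NMR with an internal standard. Test for 2-ketogluconate, which some species also release.

3. Add the three concentrations in mM to get the remaining pool, S. Net sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L. If your 14 mM glucose became 0.5 mM glucose and 10.5 mM gluconate, consumption would be 18 mmol carbon/L, whereas glucose alone would suggest 81.

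4. Graph each compound and S alongside growth. Use the scatter among your triplicates to judge when S first drops, and call the supply exhausted only when S is near zero. Compare the colony types on this basis.

5. Ask whether the carbon removed could support the biomass, counting amino acids too. Cells may grow on those early while S stays flat. Remember that consumed carbon also goes to respiration and other secreted products.

The sum in step 3 matters most. Gluconate can reach around a third of the supplied glucose in one variant and nearly all of it in another. Evidence for those amounts is limited to one species and medium, so do not use them as a correction. If your oxidation products stay negligible throughout growth, glucose loss is a fair estimate of uptake. If you cannot measure them, report glucose remaining and make no claim about ranking or exhaustion.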